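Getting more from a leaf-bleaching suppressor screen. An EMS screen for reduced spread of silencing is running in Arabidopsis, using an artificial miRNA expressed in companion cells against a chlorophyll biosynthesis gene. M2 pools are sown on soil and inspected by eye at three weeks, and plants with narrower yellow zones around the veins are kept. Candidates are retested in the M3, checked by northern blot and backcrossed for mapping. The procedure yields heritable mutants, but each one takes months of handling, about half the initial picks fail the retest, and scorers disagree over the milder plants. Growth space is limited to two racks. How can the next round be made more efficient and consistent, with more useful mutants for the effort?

Your best gain is to reject weak candidates earlier, using measured bleaching and a fixed cutoff. Half failing the retest suggests that growth variation and borderline calls are getting through.

1. Standardise growth. Sow evenly, rotate trays and include the parental reporter in each, plus a known suppressor if available. Light and temperature affect bleaching.
2. Photograph picks under fixed lighting and measure the yellow fraction of the same leaf in ImageJ or ilastik. Start with a cutoff three standard deviations below the parental mean, and calibrate it on your previous successes and failures.
3. Try scoring at 10 to 14 days. If known mutants are distinguishable, you can turn the racks over faster.
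4. Keep M2 pools small and separate, pursuing one or two plants per pool to avoid siblings.
5. Retest about 20 M3 seedlings blind, then check miRNA levels by stem-loop RT-qPCR, saving northerns for finalists. Prioritise normal accumulation, but before discarding low accumulators, compare their epidermis/vasculature miRNA ratio with the parent's. A lower ratio suggests impaired movement.
6. Sequence the transgene and check known genes such as AGO1, HEN1 and HASTY before mapping. Whole-genome sequencing does both.
7. Backcross to the parental reporter and sequence 50 to 100 pooled mutant F2 plants alongside the parent.
8. If you mutagenise again for cell-to-cell movement, consider the epidermal ATML1 promoter and score partial regreening of the blade. Vein halos partly reflect phloem delivery, which can mask local defects, whereas epidermal miRNA must cross secondary plasmodesmata to bleach the mesophyll. A better yield is unproven, so first cross in a few mild mutants and compare.

Normal miRNA levels can also accompany defective silencing activity, so check endogenous miRNA targets before calling anything a movement mutant.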